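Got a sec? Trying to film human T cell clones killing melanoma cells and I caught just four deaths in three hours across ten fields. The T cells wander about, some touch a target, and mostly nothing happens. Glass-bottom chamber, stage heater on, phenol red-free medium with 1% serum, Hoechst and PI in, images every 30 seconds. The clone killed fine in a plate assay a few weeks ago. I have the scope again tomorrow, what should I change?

My first change would be to drop the Hoechst. Exciting it every 30 seconds is phototoxic, and T cells can stop killing while still moving. Label the targets with a far-red dye, wash well, and follow the T cells in transmitted light. Take fluorescence only every two to three minutes at low power. PI can lag the lethal hit by hours, so add a green caspase-3/7 reporter and score blebbing too.

Next, fix the conditions. A stage heater alone can leave cells several degrees too cool, especially over an oil objective. Measure the temperature in a dummy well, warm the enclosure for an hour, and use a dry 20x or an objective heater. Go back to your plate assay's serum level, usually 5 to 10%, and supply CO2 or add 20 mM HEPES.

Wandering without stopping could also mean weak recognition. Pulse some targets with 1 µM cognate peptide for an hour and wash. Plate the melanoma cells tonight to reach 50 to 70% confluence, optionally with interferon gamma at 100 U/mL to raise HLA and ICAM-1, though it can reduce processing of some melanoma epitopes. Tomorrow, add about three T cells per target, start filming as they settle, and run for four to six hours.

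The clone may also have faded since that plate assay. Use cells roughly 10 to 14 days after restimulation, and avoid ones thawed that morning.

To separate these, run pulsed and unpulsed wells on the scope, with duplicates in the incubator and a targets-only well in each place. Killing only in the incubator implicates the microscope, and good killing in fields you haven't illuminated pins it on light. Killing only with peptide points to antigen presentation. If even pulsed targets survive in the incubator, thaw and expand an earlier vial before booking again.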